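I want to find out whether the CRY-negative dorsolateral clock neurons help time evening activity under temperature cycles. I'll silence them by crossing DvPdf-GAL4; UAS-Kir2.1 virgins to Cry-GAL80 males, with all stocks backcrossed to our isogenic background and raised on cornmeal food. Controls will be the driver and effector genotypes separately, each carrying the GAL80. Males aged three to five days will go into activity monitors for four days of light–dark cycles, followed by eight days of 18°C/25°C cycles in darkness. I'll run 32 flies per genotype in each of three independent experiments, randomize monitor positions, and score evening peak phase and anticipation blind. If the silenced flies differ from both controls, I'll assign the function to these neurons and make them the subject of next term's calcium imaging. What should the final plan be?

My conclusion depends on the silenced flies differing from the controls only in those few CRY-negative cells. Genetic background is an unlikely alternative after backcrossing, and insertion effects or leaky Kir2.1 should show in one of the controls. Position and scoring bias are covered. Warmth can drive activity directly, but all genotypes get the same steps, and anticipation is measured before the transition.

The harder problem is that only the experimental flies have both GAL4 and Kir2.1, so only they depend on GAL80 working. DvPdf-GAL4 also drives in the PDF neurons and some CRY-positive evening cells. If one paternal copy of Cry-GAL80 represses it incompletely, I will partly silence cells already able to shift evening activity. Both controls would look normal because neither has any GAL4-driven Kir2.1 to repress, and the misleading result would replicate all three times. I don't know that repression is incomplete, but it is plausible with a strong driver, and it could vary with temperature.

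The light–dark days offer a clue, since lost morning anticipation and an early evening peak would suggest PDF neuron involvement. Normal behaviour there would not clear the CRY-positive evening cells, though. I need to see where the channel is expressed, which costs little compared with a term of imaging the wrong neurons.

I'll keep the crosses and behavioural design, and add staining of about ten experimental brains at the end of the first temperature run. I'll label the GFP tag on Kir2.1 (adding UAS-GFP if ours is untagged) together with PDF and CRY, using flies without GAL80 as the positive reference. If expression is present in the CRY-negative dorsolateral cells and undetectable in the other clock neurons, a difference from both controls will justify the imaging. If it persists elsewhere, I'll hold the assignment and repeat with two verified copies of Cry-GAL80.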